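Arterial spin labelling measures brain blood flow by magnetically tagging water in blood. The usual analysis sets the signal from cerebrospinal fluid to zero, yet tagged water reaches that fluid, and its signal inflates the estimate for neighbouring grey matter. In general, a contribution denied by a model gets assigned elsewhere.

Apply this to a behavioural experiment.

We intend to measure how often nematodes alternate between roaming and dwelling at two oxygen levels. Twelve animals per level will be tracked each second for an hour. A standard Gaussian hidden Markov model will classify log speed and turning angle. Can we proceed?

Both analyses rule something out beforehand, leaving the remaining terms to absorb it.

| Role | Brain scan | Worm track |
|---|---|---|
| Imposed | Fluid is silent | Tails are thin |
| Overlooked | Fluid signal | Outlying frames |
| Inflated | Grey matter flow | Switching rate |

Single outliers will therefore be reported as behavioural decisions, despite the logarithm. The scan needs an added compartment, whereas the tracks need a different distribution. Make these changes before proceeding:

- Use Student's t emissions with five degrees of freedom, so that extreme frames carry limited weight.
- Share the covariance and fix switching at 1/86,400 per frame until convergence. Estimate rates in one unconstrained pass, and repeat with other penalties.
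- Exchange turning angle, which is noisy at low speed, for a flag marking the reversals that dominate it.
- Include acceleration, because it correlates with speed in dwelling but little in roaming.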